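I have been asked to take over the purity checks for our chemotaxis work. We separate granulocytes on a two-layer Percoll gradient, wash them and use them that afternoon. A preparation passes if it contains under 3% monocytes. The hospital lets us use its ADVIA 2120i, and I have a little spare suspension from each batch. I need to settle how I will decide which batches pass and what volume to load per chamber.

First I need to know how this machine recognises a monocyte. Like the ADVIA 120, it uses size and peroxidase staining. Even a gentle gradient makes neutrophils release myeloperoxidase, so some will stain weakly enough to enter the monocyte gate. In a nearly pure preparation, misreading just a few percent would fail a good batch. I will disregard the automated differential, flagged or not.

The baso channel reads nuclear features and is unaffected, so I will use its total count. My loading volume is the cells wanted divided by that concentration.

For purity, I will stain for lineage markers, including CD45, CD14 and CD66b, and use flow cytometry. A cytospin also avoids peroxidase, but a few hundred cells give too little precision near our cutoff. The donor's blood differential cannot describe a gradient fraction.

The evidence comes from one laboratory and gives no misclassification rate, so I will compare our plots with the starting blood. A neutrophil cloud shifted left on the peroxidase plot, with its baso position unchanged, would indicate degranulation.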